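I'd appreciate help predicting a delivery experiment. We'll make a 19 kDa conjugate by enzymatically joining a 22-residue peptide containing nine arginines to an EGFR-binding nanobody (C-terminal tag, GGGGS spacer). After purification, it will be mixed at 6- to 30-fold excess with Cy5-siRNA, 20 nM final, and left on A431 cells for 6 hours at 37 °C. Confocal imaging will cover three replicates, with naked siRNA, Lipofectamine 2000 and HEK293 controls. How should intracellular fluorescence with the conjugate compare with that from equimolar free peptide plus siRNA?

The conjugate should give more intracellular Cy5 fluorescence than the free peptide. Both can bind siRNA through their arginines, but the nanobody also anchors the complex to EGFR, which is very abundant on A431 cells and carries bound material inward over six hours. Free peptide at only 120–600 nM depends on nonspecific uptake, with part of its charge neutralised by the RNA.

That advantage could disappear if the cationic peptide distorted the nanobody or covered its binding site. However, nanobodies are stable, independently folding domains, and yours is already folded when the peptide is attached. Its C-terminus lies at the opposite end from the binding loops, with a spacer adding further separation, and the arginines in the complexes will be largely occupied with siRNA. A serious loss of recognition is therefore unlikely.

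The straightforward prediction holds. Expect brighter, mostly punctate endosomal fluorescence with the conjugate, probably increasing across your ratios, and weaker fluorescence with free peptide. Naked siRNA should give very little, and the conjugate's advantage should shrink markedly in EGFR-low HEK293 cells.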